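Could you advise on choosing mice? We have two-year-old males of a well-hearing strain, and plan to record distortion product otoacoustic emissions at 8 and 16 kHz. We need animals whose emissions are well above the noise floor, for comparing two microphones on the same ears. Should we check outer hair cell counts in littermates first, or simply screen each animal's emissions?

Passing animals on a strong output can hide a depleted source. A tenth of the usual amount of the receptor US28 gives about half the signal, probably because the pathway nearly saturates. For less settled reasons, mice like yours can emit normally with half or more of their apical outer hair cells gone.

That misleads only when the emission is taken as evidence of cell number. You need the sound itself, and both microphones will hear the same ear, however many cells it contains.

Simply screen the emissions. Keep the animals with stable responses comfortably above the noise at both frequencies, and run your comparison.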